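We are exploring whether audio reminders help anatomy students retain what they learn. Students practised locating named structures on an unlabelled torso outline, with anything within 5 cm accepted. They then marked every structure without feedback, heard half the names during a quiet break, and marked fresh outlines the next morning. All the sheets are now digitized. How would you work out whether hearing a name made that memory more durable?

A 5 cm allowance lets a student settle on a personal, slightly misplaced gallbladder, and hearing its name presumably revives that version. Make your main outcome the distance between the student's two marks for each structure.

Subtracting initial error cannot substitute for this. A mark that starts 4 cm too high and then slides 3 cm sideways finishes 5 cm off, so 3 cm of movement counts as only 1 cm of forgetting.

1. Remove likely guesses, meaning initial errors over two standard deviations above that student's mean, and match reminded and unreminded structures on initial error.
2. Measure from each morning mark to the earlier mark (drift) and to the anatomical target (error).
3. Before separating conditions, check that mean drift is below mean error for most students. If it is not, rely on error.
4. Calculate unreminded minus reminded mean drift per student, and test against zero. Positive values indicate stabilization.

Evidence that drift detects cueing better is still tentative, so present both outcomes. Any claim about correct anatomical knowledge must rest on error.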